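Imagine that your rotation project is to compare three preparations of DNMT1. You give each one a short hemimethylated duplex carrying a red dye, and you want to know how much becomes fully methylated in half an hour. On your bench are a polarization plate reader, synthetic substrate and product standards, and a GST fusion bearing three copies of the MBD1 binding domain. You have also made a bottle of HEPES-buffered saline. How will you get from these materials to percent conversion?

Polarization comes from how far a dye rotates before it emits light. Free DNA tumbles quickly and reads low, while protein-bound DNA tumbles slowly and reads high. You therefore see conversion only if the fusion binds product and leaves most substrate free.

In your saline, expect it to bind both. Three domains give a generous signal, but they probably also strengthen attraction to the charged backbone. At 150 mM NaCl, essentially no methylation preference remains. So write down these two numbers: 400 mM NaCl and 1.5 µM fusion. The salt suppresses indiscriminate binding, and the protein makes up for lost affinity. Might competitor DNA do the same job? That has not been tested.

These conditions rest on one DNA sequence, and other labs report mixed outcomes, so your first job is to check them. Put each standard at 15 nM in 20 mM HEPES, pH 7.4, with 0.5 mM EDTA and 0.5 mM DTT. Titrate the fusion to several micromolar at salt levels from 150 to at least 400 mM.

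Second, fit both dissociation constants. Pick a salt level that separates them widely while product still approaches saturation, and set the fusion near their geometric mean.

Third, mix standards from zero to all product, wait 10–15 minutes, and make sure you get a straight line.

Fourth, run the enzyme. Salt inhibits DNMT1, so let it react with 30 nM substrate and its methyl donor without NaCl. Then add an equal volume of double-strength detection mix, which for our starting recipe is 3 µM fusion in 800 mM NaCl. That addition stops the reaction, makes the fusion selective, and dislodges DNMT1, whose own binding would inflate your reading.

Finally, wait as you did for the standards, and read each preparation's conversion from your line.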